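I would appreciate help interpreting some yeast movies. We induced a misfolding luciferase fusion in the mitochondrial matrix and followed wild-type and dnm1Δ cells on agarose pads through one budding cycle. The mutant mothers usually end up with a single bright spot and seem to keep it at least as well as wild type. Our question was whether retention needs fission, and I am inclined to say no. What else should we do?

Movies like yours can arise because fusion continues after fission stops. The mitochondria merge into a net, aggregates cluster within it, and the resulting body seldom reaches the bud. This can outweigh whatever retention was lost with fission, and correcting for mitochondrial volume cannot undo such uneven loading.

First check whether your bright spots lie in nets. Then knock out FZO1 in the mutant and verify that it has tubules that never divide. Let the comparison between this dnm1Δ fzo1Δ strain and wild type decide your conclusion. Aggregates may still meet along a continuous matrix, so include dnm1Δ mgm1Δ, where that route is thought to be interrupted.

Use a 90-minute induction and at least 90 minutes of tracking. Record spot counts and mean distance from their centroid, then score buds for any spot in roughly 250 cells per genotype, matching initial counts.

Delayed clustering plus increased transmission would show that remodeling probably matters. Neither double mutant separates fission from fusion, and Mgm1's role in cristae makes that strain harder to interpret.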